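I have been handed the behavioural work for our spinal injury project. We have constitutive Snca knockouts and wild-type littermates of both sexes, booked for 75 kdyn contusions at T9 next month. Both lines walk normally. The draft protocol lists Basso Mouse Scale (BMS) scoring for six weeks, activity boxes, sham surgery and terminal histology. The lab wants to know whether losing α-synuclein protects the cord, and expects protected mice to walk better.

My worry is that walking needs drive as well as tissue. These knockouts have altered dopamine release, and injury probably makes stepping lean harder on descending dopamine. They could finish about two points below controls while keeping more axons. Shams would miss a weakness that appears only after injury, and activity can stay normal throughout. I need to stimulate the receptors directly, bypassing release, and see whether stepping appears.

1. I will collect drug-free BMS before surgery, on days 1 and 3, and weekly from day 7. Only these scores go into the recovery curve.
2. On days 7 and 14, I will score both genotypes and then give the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally. If our model needs a pilot, I will cover 0.1 to 2 mg/kg. Randomized vehicle groups will control for retesting and lasting drug effects.
3. The same blinded raters will rescore at 15 minutes and note which mice reach plantar stepping, a BMS of at least 4.
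4. I will record movement time for 10 minutes with and without drug.
5. I will subtract each mouse's first score from its second and test the genotype-by-treatment interaction.

A temporary gain in knockouts alone, without extra activity, would suggest surviving circuits that lack drive. Equal gains would suggest nonspecific facilitation. No gain would leave damage, dose and other transmitters open.

I will judge protection from axon and neuron counts out to about 600 µm from the epicentre, since white matter area can miss differences. I will split these by sex, because neuron sparing may be limited to males.

The evidence for this rescue is thin, and controls that already step have less room to improve, so I will request some controls with similarly low scores. Even a clear response will not prove dopamine deficiency. Any therapeutic claim will need temporary suppression after injury.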